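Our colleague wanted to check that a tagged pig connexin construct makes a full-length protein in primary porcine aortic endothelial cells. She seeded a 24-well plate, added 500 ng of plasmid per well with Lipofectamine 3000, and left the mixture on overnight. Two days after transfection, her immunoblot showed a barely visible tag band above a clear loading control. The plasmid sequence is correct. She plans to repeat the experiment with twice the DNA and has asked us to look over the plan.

She should use less DNA and temporarily block the cells' response to it. Cytosolic plasmid probably activates cGAS–STING and the kinases TBK1 and IKKε, whose interferon response suppresses the transgene. Extra DNA therefore helps unreliably, and overnight exposure to complexes can kill endothelial cells. The kinase inhibitor MRT67307 gives roughly four to five times more protein in human aortic endothelium, though she must check the gain in pig cells.

We recommend these steps, with fully supplemented growth medium throughout.

1. Seed about 40,000 cells per well to reach 80–90% confluence the next day.
2. Use 2.5 µg DNA per million cells, which is 100 ng per well. Mix it with 0.2 µL P3000 in 50 µL Opti-MEM, combine with 0.75 µL Lipofectamine 3000 in another 50 µL, and wait 10 minutes.
3. Add MRT67307 to a final 5 µM immediately before the complexes.
4. After 4 hours, or sooner if the cells look stressed, rinse and add fresh medium **that again contains 5 µM MRT67307**. Pretreatment alone or those first 4 hours alone will not work, and the drug does not protect against prolonged contact with complexes.
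5. At about 24 hours, wash and change to inhibitor-free medium. Longer treatment adds nothing.
6. Lyse at about 48 hours. Expression lasts through the drug-free day.

Because these cells are new to the method, her first plate should cover zero to 5 µM inhibitor at both 100 and 200 ng DNA. She should blot against the inhibitor-free wells and keep the lowest doses that give a usable band from healthy cells. Empty-vector controls need identical DNA and drug exposure.

The evidence is mostly from bulk blots, so she should count reporter-positive cells and check viability herself. Before any functional work, she should also confirm that the connexin localizes and responds to a known stimulus normally.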